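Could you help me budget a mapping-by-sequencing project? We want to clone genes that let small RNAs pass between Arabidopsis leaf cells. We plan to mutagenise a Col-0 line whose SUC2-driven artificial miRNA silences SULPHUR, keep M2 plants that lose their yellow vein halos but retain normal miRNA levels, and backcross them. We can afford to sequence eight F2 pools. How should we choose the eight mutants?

Change the screen that supplies them. The movement mutants *pmr5* and *pmr6* keep clear, though smaller, SUC2 halos, so plants like them would never reach your sequencer.

Express the miRNA from the epidermal ATML1 promoter, which bleaches the whole blade, and collect M2 plants that partly regreen. If one has less miRNA, divide its mesophyll level by its epidermal level and compare that with the parent's value. A lower ratio supports impaired movement, so keep that plant. Choose your eight from the regreened mutants, putting those with reduced ratios first.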